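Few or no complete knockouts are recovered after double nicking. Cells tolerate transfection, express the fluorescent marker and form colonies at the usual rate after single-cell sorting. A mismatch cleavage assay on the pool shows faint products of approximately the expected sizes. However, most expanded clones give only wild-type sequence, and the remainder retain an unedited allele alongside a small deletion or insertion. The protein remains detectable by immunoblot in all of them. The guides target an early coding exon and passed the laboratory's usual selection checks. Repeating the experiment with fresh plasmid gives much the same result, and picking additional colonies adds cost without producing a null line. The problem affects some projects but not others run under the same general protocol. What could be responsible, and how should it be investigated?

The likeliest cause is an inefficient pair, through weak nicking or poor geometry, since faint cleavage and mostly wild-type clones indicate little editing.

Confirm that the PAMs face outward, the nicks lie roughly 40–70 bp apart and neither target carries a variant in your cells. Using your nickase, compare two or three new pairs with the original and a proven pair, sequencing pools on days three and ten. Reconsider any guides rejected on nuclease activity or spacer length alone, since they may work well with D10A and a strong partner. Clone from the brightest cells once editing exceeds about 50%. If all new pairs fail, change exon or use Cas9 nuclease.

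Frameshifts that decline while in-frame alleles persist suggest an essential gene. Check DepMap, and use inducible CRISPRi or a degron.

Extra gene copies are the other possibility, suggested by three or more alleles per clone. Retargeting a partially edited clone usually helps.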